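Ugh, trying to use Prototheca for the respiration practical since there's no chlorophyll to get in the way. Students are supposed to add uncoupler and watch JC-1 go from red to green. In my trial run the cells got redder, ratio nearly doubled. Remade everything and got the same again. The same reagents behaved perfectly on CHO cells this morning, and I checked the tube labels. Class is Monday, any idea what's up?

It's probably the organism. In Prototheca wickerhamii, the uncoupler CCCP can raise the JC-1 red/green ratio, though this may vary with strain and protocol. Don't read that as hyperpolarization or simply invert the scale, because the dye may not be tracking potential at all.

The cause is unsettled. Uncoupler might starve efflux pumps, letting dye accumulate and form red aggregates. Alternatively, dye may be precipitating on the walls, or green may simply be falling.

For Monday, use CHO, or put Prototheca in an oxygen electrode and titrate in uncoupler (roughly 1 to 10 µM CCCP) to show respiration speeding up.

If you can spare one afternoon, try staining first (2 µM, 30 minutes), washing, then adding uncoupler, alongside solvent-only and cell-free controls. Check both raw channels and look under the microscope. Dim controls and bright treated cells suggest uptake, while red rims or specks suggest precipitation, so use less dye. Teach that version only if it reliably restores the green shift.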